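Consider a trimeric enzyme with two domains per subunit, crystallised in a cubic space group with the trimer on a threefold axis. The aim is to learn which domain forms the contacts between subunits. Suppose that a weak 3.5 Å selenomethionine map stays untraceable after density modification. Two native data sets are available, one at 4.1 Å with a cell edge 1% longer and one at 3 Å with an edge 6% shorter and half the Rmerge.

Resolution and Rmerge are tempting grounds for choosing a cross-crystal averaging partner, but they can mislead. In cubic crystals of at least one two-domain protein, a roughly 4 Å partner with an edge 1–2% longer improves a weak map enough to identify a domain. A 3 Å partner about 6% shorter reportedly makes maps that cannot be interpreted.

With weak phases, a single crude mask and an assumed operator, therefore, begin with the 4.1 Å set. Confirm that it has high multiplicity and strong outer-shell signal, and that it is non-isomorphous with the selenomethionine crystal, as it otherwise adds little. Because the pattern may not hold for every protein, compare the map's connectivity with that from identical runs using the other native and no partner.

Expect to assign the domains, although one may fit badly. The subunit contacts need a complete model, and hence the sharper data. If the close partner's map holds up, extract each domain's averaged density, place the two separately in the 3 Å crystal by molecular replacement, and generate the trimer from the model built there.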